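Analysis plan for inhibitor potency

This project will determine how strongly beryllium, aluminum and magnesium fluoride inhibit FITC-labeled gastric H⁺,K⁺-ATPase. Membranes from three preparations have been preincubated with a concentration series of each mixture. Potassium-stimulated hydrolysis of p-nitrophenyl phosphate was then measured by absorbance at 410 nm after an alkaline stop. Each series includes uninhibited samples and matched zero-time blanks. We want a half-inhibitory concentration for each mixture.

Aluminum fluoride causes trouble when FITC emission is used to report conformation, because it can quench the dye nonspecifically. Here the measured quantity is the absorbance of released p-nitrophenol. The label's brightness never enters the result, so all three mixtures will be analyzed in the usual way.

1. We will subtract the matched blank from each reading and convert absorbance to a hydrolysis rate.
2. We will express remaining activity as 100 × inhibited rate/uninhibited rate, within each preparation.
3. We will fit activity = 100/[1 + (c/IC₅₀)ʰ], where c is the concentration of the varied reagent and h is the slope factor. We will inspect residuals and confirm that each series spans its midpoint.
4. We will report the geometric mean IC₅₀ across preparations, with a confidence interval calculated on the log scale.

Concentrations will be stated as added metal and fluoride, alongside the preincubation time, because these conditions affect apparent potency. The substrate suits the preparation, since labeling blocks ATP binding but spares this phosphatase activity. Lower rates with aluminum fluoride will be read as inhibition, just as with the other two.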